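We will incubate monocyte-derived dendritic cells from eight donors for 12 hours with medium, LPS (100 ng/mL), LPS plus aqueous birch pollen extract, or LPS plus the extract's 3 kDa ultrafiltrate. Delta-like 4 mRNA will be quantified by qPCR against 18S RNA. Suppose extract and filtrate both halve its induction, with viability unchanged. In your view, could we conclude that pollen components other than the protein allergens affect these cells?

The inference rests on what the membrane lets through, so I would first consider whether Bet v 1 could reach the filtrate. Cutoffs are nominal, but this is a folded protein of about 17 kDa, nearly six times your cutoff, and the other recognised birch allergens are also well above it. An intact membrane should pass only traces, roughly a percent or less. For those traces to match the whole extract, the allergen would have to be fully active at around a hundredth of its original concentration. That is unlikely, whereas a freely passing small molecule would naturally give equal effects in both preparations. A Bet v 1 immunoassay would document the depletion, but the reasoning does not hinge on it.

I would also consider material washed from the filter, such as glycerol or preservative. This is an unconvincing explanation because the unfiltered extract has the same effect without touching the membrane. Unchanged viability likewise argues against simple toxicity.

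So yes, provided the two preparations are used at equivalent dilutions, you could conclude that the extract contains low-molecular-weight material, distinct from the intact protein allergens, that is sufficient to reduce LPS-induced Delta-like 4 mRNA in these cells. The experiment would not identify that material, which could include lipids, nucleosides or small peptides. Nor would it show that the allergens have no effects of their own, or that T-cell polarisation changes as a result.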